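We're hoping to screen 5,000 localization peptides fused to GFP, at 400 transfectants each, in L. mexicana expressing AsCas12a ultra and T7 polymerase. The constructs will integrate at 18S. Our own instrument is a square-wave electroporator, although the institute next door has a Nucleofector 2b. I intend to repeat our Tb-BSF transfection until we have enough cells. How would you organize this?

Borrow the 2b. On that instrument, the Lonza Basic Parasite kit protocol delivers roughly 1% transfectants, around 20-fold above Tb-BSF. Neither number can be assumed for your square-wave machine.

Load a kit cuvette with 10⁸ cells in 100 µL of kit reagent and 20 µL of water containing 10 µg of linear donor plus 10 µg of T7-driven crRNA-4 template. Apply X-001 once, and measure yield by immediate limiting dilution. At 1%, two cuvettes supply your two million transfectants. Scale to your measured yield, then verify representation by sequencing.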